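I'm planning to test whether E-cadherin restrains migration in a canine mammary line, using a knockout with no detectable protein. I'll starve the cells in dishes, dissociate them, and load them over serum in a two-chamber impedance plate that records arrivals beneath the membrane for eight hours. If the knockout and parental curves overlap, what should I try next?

Residual protein would be the usual suspect, but your knockout has none to detect.

I'd look instead at the state in which the cells begin, because a component that works only alongside something else seems dispensable when tested without it. In HeLa cells, an RNA-sensing signal from endosomes barely kills alone, yet becomes lethal once a second sensor halts protein synthesis.

What E-cadherin needs is an attached neighbour. Your parental cells may cross before regaining one, lifting their curve to meet the knockout's and concealing real restraint. That happens with NECTIN1 in melanoma transwells, though in your system it is only a suspicion.

Try letting junctions form on the membrane before any gradient exists. Start near 120,000 cells/cm² and starve them in place for 12 hours before supplying serum below, using ordinary inserts if your lower chamber can't be refilled. Starvation may not promote junctions in this line, so check viability and E-cadherin at cell borders. Then compare both genotypes settled and unsettled, dense and sparse, with total starvation equal. If contacts restrain them, the gap should open in the dense, settled wells.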